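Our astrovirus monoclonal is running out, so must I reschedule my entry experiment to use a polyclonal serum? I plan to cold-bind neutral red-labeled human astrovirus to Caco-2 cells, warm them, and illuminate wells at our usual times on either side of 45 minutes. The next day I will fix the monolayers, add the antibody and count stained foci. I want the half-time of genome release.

Your usual times are fine, because the serum goes onto fixed cells.

Changing antibody calls for a new schedule when it is used to neutralize virus on living cells partway through entry. That assay measures when infection stops being blockable. With at least one human astrovirus in Caco-2 cells, this happens later than measured genome release, and how much later depends on the antibody. Someone doing that experiment should build a curve with the new reagent before choosing an interval.

In your experiment, light sets the cutoff by inactivating virus whose genome is still packaged with the dye. By the time the serum arrives, the outcome of infection is settled, and the antibody only makes it visible.

Choose a staining dilution that gives clear foci and low background on uninfected cells, as you would for any new primary antibody, and use a matching secondary. Divide the illuminated counts by their dark controls and read off the half-time as you normally do. Swap in the serum and keep your illumination schedule.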